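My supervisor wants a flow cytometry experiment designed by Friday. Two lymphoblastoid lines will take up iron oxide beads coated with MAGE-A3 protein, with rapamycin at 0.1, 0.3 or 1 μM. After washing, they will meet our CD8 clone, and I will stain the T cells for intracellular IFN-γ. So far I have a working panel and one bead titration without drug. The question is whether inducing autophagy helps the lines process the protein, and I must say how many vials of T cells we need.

My first instinct is to budget for a rise, but I should budget for a fall. Rapamycin can induce autophagy and still leave washed B-cell lines eliciting less IFN-γ, even with a peptide that requires no processing. Reading the cytokine inside individual T cells won't remove that problem. Nor can I rule it out with a clean viability stain, normal uptake and steady MHC-I.

What I need most is a minimal-peptide arm beside the beads, in both lines, with vehicle and all three doses. I'll titrate the two antigens to similar responses on the rising part of their curves. Our usual positive-control dose of peptide won't do, because it could keep the clone fully responsive despite suppression.

I'll fix the IFN-γ readout beforehand and divide drug by vehicle to get R for each antigen in each run. Then I'll test D = ln R(beads) − ln R(peptide) against zero. If both responses halved, D would be zero and I'd suspect general suppression. This assumes that suppression acts proportionally on both arms.

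The vial count has to come from a pilot. For 80% power at two-sided α = 0.05, I need about 8(s/d)² + 2 independent runs, with d the log effect I want to detect and s its standard deviation across runs. If s equals d, that means ten. I'll use ln R to size the overall drop and D for our processing question. The pilot also checks the direction, since the evidence covers few lines and a single epitope.

Could drug be reaching the T cells? I'll put supernatant from washed, treated cells onto the clone while untreated, peptide-loaded cells stimulate it.

Finally, I want a second perturbation, perhaps three hours of starvation, with labelled-bead uptake and surface MHC-I measured every time. Starvation can itself increase uptake, so I'll credit processing only with a bead-specific change that uptake leaves unexplained.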